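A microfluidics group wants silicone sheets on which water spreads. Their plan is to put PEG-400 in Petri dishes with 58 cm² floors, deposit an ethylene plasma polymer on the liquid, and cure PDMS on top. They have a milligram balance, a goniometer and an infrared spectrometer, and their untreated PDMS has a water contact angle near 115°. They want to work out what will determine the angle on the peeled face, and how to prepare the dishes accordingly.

Most people would pipette in a millilitre, reasoning that plasma touches only the surface, so any continuous layer will do. But the final angle reports whatever ends up attached to the silicone. A transferred skin gives about 0–20°, while a lost one leaves bare PDMS. The skin must therefore close and survive casting.

As it forms, it buckles by 40–100 μm from peak to valley. Its troughs descend half that distance, or 20–50 μm. If they need the floor to carry the PDMS, the liquid can be no deeper than their reach. This gives a ceiling near 50 μm and a working target of 20–30 μm. One millilitre over 58 cm² is about 170 μm deep, so the skin would probably break and sink.

Depth is volume divided by area, and volume is mass divided by density. Hence depth in micrometres is 10,000 × m/(ρA), with m in grams, ρ = 1.123 g/cm³ and A in cm². These dishes need only 0.13–0.20 g. So little is hard to spread, which is why you start with excess and remove it.

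1. Activate the empty dish with Ar/O2 plasma so PEG wets it, and weigh it.
2. Flood the floor with about 6 g.
3. Drain under vacuum, opening downward at about 35°, initially for 60 minutes.
4. Reweigh, calculate depth and adjust the time. PEG on the walls makes the estimate high.
5. Deposit about 200 nm of ethylene plasma polymer, with argon treatments before and after.
6. Cast on a matte, closed skin. If it is clear or only locally cloudy, drain the next dish longer.
7. Cure, peel, rinse and measure several spots. Look for PEG bands near 2860 and 3100–3650 cm⁻¹.

Floor contact is inferred, and the ceiling is approximate, so check a few depths in your reactor. If angles stay near 115°, revisit depth first.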